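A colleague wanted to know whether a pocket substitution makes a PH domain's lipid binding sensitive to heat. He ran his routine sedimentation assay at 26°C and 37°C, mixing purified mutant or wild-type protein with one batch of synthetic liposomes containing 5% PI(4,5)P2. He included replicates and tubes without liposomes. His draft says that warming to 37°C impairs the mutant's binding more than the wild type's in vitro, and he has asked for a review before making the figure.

The two-temperature design suits this claim, and he can analyze it as usual.

Comparing only 26°C and 37°C can mislead when the readout is the growth of living yeast. Cells raise their PI(4,5)P2 when heated, which may explain why certain pocket mutants fail at 35°C but grow at 37°C. His tubes contain purified protein and synthetic liposomes of fixed composition. Nothing in them can make extra lipid, so that compensation cannot occur, and he has no need to add a 35°C condition to look for it.

For the figure, he should calculate the pelleted fraction as pellet divided by pellet plus supernatant. He should check that little protein pellets without liposomes, since aggregation can imitate binding, and subtract that background at each temperature. He can then plot the replicates and compare the mutant's change on warming with the wild type's. If the mutant's drop is clearly larger, the sentence stands. The words "in vitro" should stay, since the assay does not establish where a mutant strain would grow.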